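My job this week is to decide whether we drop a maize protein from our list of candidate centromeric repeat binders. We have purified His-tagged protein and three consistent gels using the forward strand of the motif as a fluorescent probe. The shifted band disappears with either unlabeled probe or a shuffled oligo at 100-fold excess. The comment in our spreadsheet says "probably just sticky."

Three gels show that the pattern is reproducible, but a selective protein could produce it every time. A hundred competitor molecules per probe can make up for much weaker binding. And where is the reverse strand? We may have compared two poor ligands while leaving out the good one.

So I need forward strand, reverse strand, duplex and composition-matched shuffles, all the same length. I'll include several repeat counts in case one copy is insufficient. I'll put biotinylated versions on a surface plasmon resonance chip at equal, low density, start with a blank and twofold protein steps from 50 to 800 nM, and check the tag alone. Fitting equilibrium response against protein concentration P with R = Rmax × P/(Kd + P) gives each apparent Kd.

If either strand or the duplex binds much more tightly than its shuffle, the candidate stays, although centromere targeting would still need testing in cells. If all are similar, I can call it nonspecific among these DNAs. Today I'm changing the comment to "binds DNA, preference undetermined."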